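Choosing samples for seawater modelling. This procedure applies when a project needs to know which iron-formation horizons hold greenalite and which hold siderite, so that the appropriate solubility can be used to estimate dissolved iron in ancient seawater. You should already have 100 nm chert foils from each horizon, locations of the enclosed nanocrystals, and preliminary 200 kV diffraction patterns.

Quartz loses crystallinity under this beam sooner than either enclosed mineral, which lets you clean up the patterns before assigning horizons.

1. Try a disposable grain first, because safe doses are unmeasured.
2. Irradiate each target and its surroundings with a spread beam until the quartz spots become a halo. This also removes their double diffraction, which subtraction would leave behind.
3. Record a new pattern and index the persisting reflections.
4. Apply greenalite's solubility only where edge-on plates show both 7.2 Å and roughly 23 Å periodicities, since other silicates also give 7.2 Å.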